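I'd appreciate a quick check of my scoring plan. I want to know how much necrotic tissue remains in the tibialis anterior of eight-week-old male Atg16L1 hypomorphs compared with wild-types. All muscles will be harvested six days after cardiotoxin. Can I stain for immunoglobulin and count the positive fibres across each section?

Immunoglobulin inside a fibre shows that its membrane has been permeable, which is not always fatal. That matters in these hypomorphs on day 3, when images, so far unscored, show uptake and displaced dystrophin in healthy-looking fibres outside the lesion that seem to survive. Those need a separate count and a later check against uninjured mutants.

You are harvesting on day 6, when that region no longer holds immunoglobulin and its dystrophin is back at the membrane. Go ahead and count positive fibres as remaining necrosis in both genotypes.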